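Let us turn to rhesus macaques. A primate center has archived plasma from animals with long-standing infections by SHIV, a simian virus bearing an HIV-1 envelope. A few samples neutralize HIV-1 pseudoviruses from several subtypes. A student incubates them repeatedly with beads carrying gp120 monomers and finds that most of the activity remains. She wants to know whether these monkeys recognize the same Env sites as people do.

Her numbers come from a subtraction: the beads take out whatever binds that particular protein, and the assay measures what is left. An antibody can therefore target gp120 on the virus and still be left behind. This happens with the N332 glycan supersite, possibly because some antibodies prefer trimers or because recombinant gp120 carries different sugars. In humans, as many as half of broad N332-dependent plasmas may behave this way. If she crosses off that site, she risks crediting its activity to the apex or gp41.

So she should titrate every broad plasma against pseudoviruses lacking one supersite glycan, and against others lacking two, since a neighboring sugar can stand in. She divides the parental ID50 by the mutant ID50. Ratios above two in four or more strains, ideally of different subtypes, point to N332 dependence even when the beads did nothing.

The human findings vary between laboratories and may not carry over to monkeys. She should set both results side by side for each animal. Proving the epitope will require isolated antibodies.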